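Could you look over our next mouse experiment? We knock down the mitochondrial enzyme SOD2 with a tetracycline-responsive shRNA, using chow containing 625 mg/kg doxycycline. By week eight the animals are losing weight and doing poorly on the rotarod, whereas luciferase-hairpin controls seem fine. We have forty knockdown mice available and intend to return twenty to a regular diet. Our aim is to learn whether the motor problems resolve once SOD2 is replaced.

I would make the diet switch a secondary arm. Besides driving your hairpin, doxycycline inhibits mitochondrial ribosomes, which could selectively sicken SOD2-deficient mice. Healthy luciferase controls cannot exclude this, and relief from the drug would mimic rescue.

1. Package shRNA-resistant SOD2 in an AAV that reaches the affected cells. Find a dose giving approximately normal expression while sparing the heart from overload.
2. For your main test, randomize symptomatic mice, matched on performance, to SOD2 or empty vector. Both groups stay on 625 mg/kg chow.
3. Retain the luciferase controls, and add uninduced transgenics and healthy vector recipients.
4. Follow weight and rotarod for roughly twelve weeks. Sample nervous tissue, heart and muscle for SOD2 initially, early and finally, adding an oxidative damage marker and neuron counts.

Benefit from the vector supports SOD2 rescue. Benefit from regular diet alone points toward doxycycline, provided delivery, vector toxicity and neuron loss do not explain the difference.

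Support for this drug effect is slim and conflicting across labs, so try your chow on conditional SOD2 knockouts too.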